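How could more treatment produce less effect? Virologists see it with a drug that blocks acidification inside cells. Left on throughout an infection, it can permit a normal final yield, whereas the same dose introduced midway cuts the yield severely. Perhaps the cells adjust.

Fly researchers see it when they climb gradually to a seizure-inducing voltage. The earlier pulses can apparently protect the animal, so fewer flies seize than when testing starts high. The mechanism is unproven. Either way, prior exposure masks sensitivity.

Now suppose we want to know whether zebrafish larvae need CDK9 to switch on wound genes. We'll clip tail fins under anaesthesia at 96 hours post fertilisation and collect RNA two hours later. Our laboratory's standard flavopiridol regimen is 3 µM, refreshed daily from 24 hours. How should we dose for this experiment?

The standard regimen puts the test after days of exposure, time enough for a response to fade. Those days are our preliminary pulses, and wound gene induction is our seizure test. Normal induction might wrongly persuade us that CDK9 is unnecessary.

Refreshed flavopiridol is no assurance of inhibition. By 96 hours, phosphorylation of CDK9's target, polymerase II Ser2, can have recovered, with Cdk9 protein up and the once reduced gata4 elevated. So include larvae first dosed a few hours before clipping. Under each schedule, measure phospho-Ser2 and the transcripts soon after dosing begins and at harvest, beside vehicle siblings. Base your conclusion on the newly treated fish, provided their phosphorylation is clearly suppressed.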